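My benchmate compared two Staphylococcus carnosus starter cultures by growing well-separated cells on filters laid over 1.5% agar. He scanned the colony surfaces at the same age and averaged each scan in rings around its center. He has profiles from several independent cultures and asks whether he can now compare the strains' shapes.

Firm agar does not immobilize swimming bacteria that sit on a filter above it. With motile E. coli, that leads to irregular, poorly repeatable colonies, and the remedy is to work in a ΔfliC parent. His organism, though, is S. carnosus, which is nonmotile and has no flagella to remove. That source of distortion is absent, and averaging in rings is appropriate. He should go ahead with the profiles he has, comparing height, width and local slope and judging the differences against the variation among his independent cultures.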